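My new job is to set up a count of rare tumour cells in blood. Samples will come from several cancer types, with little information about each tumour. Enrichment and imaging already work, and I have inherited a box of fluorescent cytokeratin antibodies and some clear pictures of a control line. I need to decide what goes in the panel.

I could pool the conjugates, but covering more isoforms will not guarantee enough light. Where cytokeratin is scarce, I might see just one cell in ten. I will therefore use unlabelled mouse IgG1 primaries followed by a bright IgG1-specific secondary, several of which bind each primary. My CD45 antibody must be another subclass, such as IgG2a, or leukocytes will light up too. Recovery will remain incomplete, and the evidence covers few cell lines, so I will measure my own by spiking the dimmest relevant line into donor blood.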